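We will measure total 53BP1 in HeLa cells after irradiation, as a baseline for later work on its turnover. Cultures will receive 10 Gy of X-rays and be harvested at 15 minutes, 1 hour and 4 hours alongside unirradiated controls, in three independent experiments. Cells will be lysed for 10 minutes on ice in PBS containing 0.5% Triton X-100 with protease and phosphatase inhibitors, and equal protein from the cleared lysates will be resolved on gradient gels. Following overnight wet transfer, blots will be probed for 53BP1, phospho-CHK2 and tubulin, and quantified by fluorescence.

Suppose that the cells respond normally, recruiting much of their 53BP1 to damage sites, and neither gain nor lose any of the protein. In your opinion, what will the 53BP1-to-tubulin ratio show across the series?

The detail that matters is the lysis. Ten minutes on ice in 0.5% Triton at physiological salt, followed by clearing, is essentially a fractionation. It releases soluble proteins and leaves chromatin in the pellet. Similar treatments are used before immunofluorescence to wash away free 53BP1 while preserving its damage foci.

Could enough be left behind to affect the result? Here it could, because much of the protein is recruited to damage sites, where it binds modified nucleosomes and oligomerises. There is no high salt, nuclease or sonication to release it. The loss also grows with irradiation, so it will not cancel against the control, and tubulin, which is extracted equally well throughout, cannot correct for it.

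I therefore expect the 53BP1-to-tubulin ratio to fall even though the cellular total is constant. The decline will probably be visible at 15 minutes, be clear at 1 hour and persist at 4 hours, when many breaks from 10 Gy remain. Its size depends on the fraction retained. Phospho-CHK2 will rise, and all three experiments could reproduce what looks convincingly like damage-induced degradation.

Before using this as a turnover baseline, lyse whole cells in hot SDS buffer and sonicate, or digest with nuclease and solubilise everything in SDS. The ratio should then stay level. Blotting the Triton supernatant and pellet side by side, with a histone marker, should show the missing 53BP1 in the pellet.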